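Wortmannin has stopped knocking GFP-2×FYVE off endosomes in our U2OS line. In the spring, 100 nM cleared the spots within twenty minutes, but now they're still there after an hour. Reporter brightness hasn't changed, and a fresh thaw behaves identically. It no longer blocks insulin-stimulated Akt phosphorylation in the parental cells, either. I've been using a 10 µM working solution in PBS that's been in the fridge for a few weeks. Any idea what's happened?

Your wortmannin has almost certainly decomposed in the PBS. It is unstable in neutral aqueous solution, and refrigeration won't preserve it for weeks. Losing both the FYVE response (Vps34) and Akt inhibition (class I PI3K) points to the drug, especially as fresh cells behave the same.

1. Discard the working solution. Dissolve fresh powder in anhydrous DMSO at 1 to 10 mM, and store single-use aliquots at −20 °C, dry and dark. A 100 µM DMSO intermediate gives you 100 nM at 1:1,000.

2. Dilute into warm medium immediately before use, preferably without serum. Wortmannin also decays in medium, so replace it every hour or so in longer experiments.

3. Compare fresh 100 nM drug with 0.1% DMSO on the reporter cells. The spots should clear within twenty minutes again. Add a well using your original DMSO stock, if you have one, to see whether it's worth keeping.

4. If fresh drug fails, try a new lot alongside 1 µM VPS34-IN1 or SAR405 for an hour. These are also better for sustained PI3P depletion, though they won't block insulin-stimulated Akt phosphorylation.

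Repeat any recent experiments that used the PBS solution, particularly those where wortmannin seemed to have no effect.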